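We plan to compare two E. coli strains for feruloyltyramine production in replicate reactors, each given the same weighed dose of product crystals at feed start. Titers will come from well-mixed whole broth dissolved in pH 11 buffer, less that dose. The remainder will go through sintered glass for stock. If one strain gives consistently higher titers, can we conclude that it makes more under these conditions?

Yes, although adding solid ahead of a filtration does make me pause. It may distribute growth over many fine particles, and seeded feruloyltyramine broth does tend to clog coarse glass, possibly for that reason. If you ranked strains by the cake collected, a difference in drainage could pass for a difference in production.

For that to mislead you, however, the measurement has to depend on the filter. Yours is taken beforehand, with all the product dissolved, so large and small particles count alike. Collecting your stock may well be slow, but that cannot reach back and change the titers.

Run the comparison as planned. Subtract the added dose, compare the difference between strains with the scatter among replicates, and report the better producer under those conditions.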